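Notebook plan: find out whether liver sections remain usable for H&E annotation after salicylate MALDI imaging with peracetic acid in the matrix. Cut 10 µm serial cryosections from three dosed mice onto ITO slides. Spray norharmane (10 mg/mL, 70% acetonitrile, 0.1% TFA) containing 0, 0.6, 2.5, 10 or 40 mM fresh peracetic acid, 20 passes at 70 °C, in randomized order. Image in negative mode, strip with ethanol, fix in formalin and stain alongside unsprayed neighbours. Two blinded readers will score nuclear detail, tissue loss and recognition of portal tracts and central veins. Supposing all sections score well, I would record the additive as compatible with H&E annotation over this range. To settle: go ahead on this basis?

What the section experiences is twenty brief wettings with acidic, oxidizing solvent while it is still unfixed. Peracetic acid could oxidize proteins, alter dye binding or weaken adhesion to the ITO coating, with damage appearing only during the later washes. Those are plausible risks, but the sections are scored after the whole sequence, and nuclear detail and tissue loss are the right outcomes to reveal them.

I next wonder how much oxidant actually arrives. Peracetic acid is volatile and reactive, so some may evaporate in the heated spray or react with norharmane. Good histology would therefore not show that liver tolerates immersion in 40 mM peracetic acid. However, the claim concerns an additive used in this particular spray method. The solutions are fresh, and losses during spraying would also occur in real use, so they do not undermine the conclusion.

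The tissue then dries, waits in the instrument, takes laser shots and is stripped with ethanol before formalin reaches it. Any of these steps could cause cracking or blur nuclei. The matrix-only sections separate such effects from those of the additive, while unsprayed neighbours show the baseline quality of the frozen tissue. Salicylate might migrate during spraying, but that bears on the ion image, and the question here is whether the stained anatomy remains readable.

Could uniformly good scores conceal damage? They could conceal chemical changes relevant to immunostaining or RNA work. Recognizing portal tracts and central veins, though, is the intended annotation task itself, and nuclear detail adds a finer test.

I would go ahead as planned. If all sections score well, I would record the additive as compatible with H&E annotation of mouse liver at up to 40 mM in the spray solution under these conditions. I am quite confident that this reading carries little risk of misleading.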